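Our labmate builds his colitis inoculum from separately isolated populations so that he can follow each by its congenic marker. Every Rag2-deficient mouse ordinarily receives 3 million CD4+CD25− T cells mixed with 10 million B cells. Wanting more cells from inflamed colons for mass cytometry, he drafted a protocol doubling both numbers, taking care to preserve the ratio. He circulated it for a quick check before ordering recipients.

Colon samples in this model reflect what the injected populations become inside the host. About 6 million conventional CD4 cells, accompanied by B cells and the Foxp3+ cells hidden in a CD25-negative fraction, can regenerate enough regulation to prevent inflammation. His doubled mixture supplies all three, just as 40 million CD25-depleted splenocytes would, so preserving the ratio offers no assurance. He should keep 3 million T cells and pool more colons, or omit B cells at the higher dose. Because the boundary is uncertain, he should check any increase against his original mixture by histology at four weeks.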